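Many living systems give almost no response until a stimulus passes some threshold. Choose the stimulus on a sensitive system, and a less sensitive one will seem to lack the response altogether.

Neuroscientists encounter this when marking scattered mouse neurons with two vectors, one of which activates the other's fluorescence. An activator dilution that works in the hippocampus can leave the cerebellum's Purkinje cells unlit despite infection. They probably have a higher requirement, and supplying much more activator reveals them.

Now consider a choice in pain research.

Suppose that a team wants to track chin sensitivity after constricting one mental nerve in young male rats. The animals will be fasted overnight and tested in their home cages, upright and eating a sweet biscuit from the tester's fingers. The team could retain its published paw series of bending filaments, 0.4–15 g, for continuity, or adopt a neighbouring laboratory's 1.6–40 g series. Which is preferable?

Continuity is tempting, but the paw is this story's hippocampus, and force is its activator. A rat that keeps chewing through 15 g resembles the unlit neuron: able to respond, but not pushed far enough. Many animals would share the top score, and the team could wrongly conclude that injury changes nothing.

The second series is right. No analogy supplies the numbers, but chin thresholds in rats trained to eat continuously average about 16–32 g, so filaments must extend to 40 g. Three preoperative baselines should confirm the fit.

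Those baselines have another use. The uninjured side's threshold can rise after surgery, possibly through reward-related pain suppression, though that is untested. An unchanged injured side then looks hypersensitive by comparison. The team should plot each side against its own baseline and against sham-operated rats before interpreting any gap.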